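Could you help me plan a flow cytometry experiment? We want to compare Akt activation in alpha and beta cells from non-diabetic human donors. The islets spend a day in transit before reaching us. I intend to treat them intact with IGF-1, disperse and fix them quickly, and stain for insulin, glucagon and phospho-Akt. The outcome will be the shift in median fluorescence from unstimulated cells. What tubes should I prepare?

Overlapping histograms could persuade you that neither cell type uses IGF-1, when the islets may simply have become resistant during handling. This is common without diabetes and partly reflects ongoing mTOR/S6K1 feedback on IRS proteins. Your most important addition is therefore a tube in which mTOR is turned down during stimulation.

Recover the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose. In that medium, give intact islets vehicle, 100 ng/mL IGF-1, MSDC-0160, or the pair for 90 minutes at 37°C. Titrate the sensitizer through 10, 20 and 50 µM, choosing the lowest concentration at which the pair clearly increases Thr308 and Ser473 staining. Within each cell gate, divide phospho-Akt by total Akt and compare with the same donor's vehicle. Expect phospho-S6 to decline and LY294002 pretreatment to prevent the Akt shift.

Labs have had inconsistent results, so validate the effect by blotting undispersed islets alongside. That also exposes signal lost during dispersion. Report sensitized and ligand-only responses separately, and omit the drug if ligand consistently suffices.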